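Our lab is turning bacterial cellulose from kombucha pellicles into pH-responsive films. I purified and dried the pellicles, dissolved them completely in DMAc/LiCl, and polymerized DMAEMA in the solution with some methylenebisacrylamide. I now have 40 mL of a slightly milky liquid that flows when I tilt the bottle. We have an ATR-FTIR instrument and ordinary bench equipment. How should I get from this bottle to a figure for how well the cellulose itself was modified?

The milkiness may be crosslinked PDMAEMA microgel, and it must come out before you add water. Otherwise the cellulose will solidify around particles that no wash dissolves, and your figure could be an order of magnitude too high. Fortunately, particles of about 30 µm settle in a bench centrifuge.

1. Examine a drop by dark-field microscopy, and put 10 mL aside as an unseparated control.
2. Mix another 10 mL with 40 mL of DMAc containing about 6.6 wt% LiCl. Use dry glassware so that the cellulose stays dissolved.
3. Spin in solvent-resistant tubes for 10 minutes at about 1,450 × g. Pour off the liquid and retain the pellet.
4. Run the liquid through a sintered funnel with 10–16 µm pores. Should particles persist, increase the dilution and spinning time. Bacterial cellulose solutions can be very viscous, so you may need to.
5. Add the clear filtrate to about 500 mL of deionized water.
6. Leave the precipitate, pellet and control in separate water baths for about five days, refreshing them every two days, to draw out solvent, salt, monomer and free polymer.
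7. Vacuum-dry all three to constant mass and collect their spectra.
8. Calculate R = I(1724 cm⁻¹)/I(897 cm⁻¹). The filtrate product's R is your relative grafting index. Give the pellet mass beside it, and use the control's R to see how large the error would have been.
9. Look for PDMAEMA bands at 1724, 2769 and 2824 cm⁻¹ in the pellet. A band at 897 cm⁻¹ means cellulose precipitated or became crosslinked, so the filtrate may not represent the batch.

Very fine gel and trapped chains can still contribute, so R is no proof of covalent grafting. A sensible but unvalidated check is to polymerize monomer and crosslinker separately, blend them with cellulose solution and process that blank identically. Calibrate against known blends before stating a mass percentage.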